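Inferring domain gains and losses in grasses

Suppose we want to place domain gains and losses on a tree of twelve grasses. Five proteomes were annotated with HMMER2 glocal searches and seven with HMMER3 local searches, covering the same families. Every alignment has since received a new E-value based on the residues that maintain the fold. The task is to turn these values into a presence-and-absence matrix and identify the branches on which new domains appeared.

Reported hits to the wrong superfamily tend to have smaller fold-critical E-values under HMMER3 local than under HMMER2 glocal. A shared threshold therefore filters the two groups of species differently, and a software difference can resemble an evolutionary event.

Before building the matrix, search structurally classified proteins with both pipelines. List all models belonging to each superfamily, and label hits to other models as negatives. For each program, calculate FPR(t) = negatives with fold-critical E ≤ t divided by all reported negatives. Choose thresholds giving the same rate, and verify them on held-out superfamilies. Expect HMMER3's to be two to three orders of magnitude lower, although this estimate has narrow support and your own curves take precedence.

Equal rates do not ensure equal numbers of errors or equal sensitivity, so examine both. Then filter each proteome at its program's threshold and reconstruct the history. Where a gain or loss follows the division between programs, search the relevant species with a single pipeline before interpreting it.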